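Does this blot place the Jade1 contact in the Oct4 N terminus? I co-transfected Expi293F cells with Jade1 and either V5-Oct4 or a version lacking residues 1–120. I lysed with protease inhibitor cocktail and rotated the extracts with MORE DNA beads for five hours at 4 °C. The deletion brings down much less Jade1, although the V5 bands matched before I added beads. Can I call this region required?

Not yet. Truncated Oct4 can degrade during cold binding, and ordinary cocktails barely inhibit the proteasome. Repeat with 20 µg/mL fresh MG-132 added to every lysate and binding buffer. The evidence is limited, so include a DMSO comparison and blot whole reactions, beads included, before and after binding. Both baits and Jade1 should retain essentially all their signal.

Keep MORE, which favors Jade1 recruitment. Because the constructs can affect Jade1 levels differently, compare bound/input Jade1, minus the Jade1-only ratio, at similar bait recovery.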